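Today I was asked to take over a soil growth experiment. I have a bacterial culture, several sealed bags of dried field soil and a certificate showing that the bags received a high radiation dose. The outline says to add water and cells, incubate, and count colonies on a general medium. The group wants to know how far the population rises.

I should incubate moist, uninoculated replicates beside the inoculated vessels and plate both through the final day, keeping plates a week or longer. The certificate records only a dose. A few radiation-tolerant cells could escape an initial test, feed on dead biomass and eventually outnumber my strain. How often that happens is poorly known, so I will test this batch by incubation beforehand, autoclaving and retesting if anything appears. I will also identify representative colonies by strain-specific PCR. With neither controls nor identification, I could not claim that my strain grew.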